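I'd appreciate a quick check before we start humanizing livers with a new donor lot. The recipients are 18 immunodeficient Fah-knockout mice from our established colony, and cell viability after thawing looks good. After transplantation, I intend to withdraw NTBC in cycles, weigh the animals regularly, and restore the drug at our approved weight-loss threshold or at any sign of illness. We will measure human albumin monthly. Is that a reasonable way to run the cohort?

Yes, go ahead with weight-guided cycling. It becomes unsafe in Fah-deficient rats, which can die within about ten days off NTBC and whose weight does not reliably reflect liver injury. They need rescue on a fixed, previously calibrated timetable. Your recipients are mice, which typically survive withdrawal for a month or two, and weight is a workable guide for them. Record a baseline before each withdrawal, restore NTBC at your usual threshold or sooner for illness, and allow recovery before repeating. Keep your humane endpoints and follow albumin as planned.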